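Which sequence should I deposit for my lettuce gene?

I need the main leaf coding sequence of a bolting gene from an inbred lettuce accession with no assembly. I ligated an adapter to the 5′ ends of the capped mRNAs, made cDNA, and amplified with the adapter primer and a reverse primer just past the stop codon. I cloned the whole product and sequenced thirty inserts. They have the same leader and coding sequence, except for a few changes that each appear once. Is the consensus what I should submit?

Submit the consensus as the main coding sequence recovered from leaves of this accession.

A majority clone deserves suspicion when it comes from a gene-specific forward primer in the 5′ untranslated region. Even inbred plants can express duplicated first exons with different leaders, and such a primer may amplify one far better than the other. In that design, you would run two different forward primers on every accession and trace conflicting results to the genomic locus.

Your forward primer binds the adapter, which is the same whatever leader follows it. You have in effect done 5′ RACE through the entire coding region, so the gene-specific forward primer that causes that trouble was never in the tube. You can finish in the normal way.

1. Inspect the traces and resequence any doubtful stretches, so that the coding region is covered well in both directions.
2. Remove the vector, adapter and reverse primer sequences, since those bases came from your reagents.
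3. Align the inserts and call the commonest base at each position. Small differences in where the leader begins are normal, because transcription often starts at several nearby sites.
4. Leave out the changes seen only once. Scattered across otherwise matching inserts with the same leader, they are what enzyme errors usually look like.
5. Translate the consensus and align it with the reference protein to check the start, frame and stop.
6. Deposit it with the accession name, tissue and cloning method, and keep a clone that matches it exactly.

The usual sampling limit applies. Seeing a form at amplicon frequency f with 95% probability takes ln(0.05)/ln(1−f) clones, which is 29 for a form at 10%. Your thirty could miss something rare and say nothing about other tissues, but they are ample for the question you asked.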